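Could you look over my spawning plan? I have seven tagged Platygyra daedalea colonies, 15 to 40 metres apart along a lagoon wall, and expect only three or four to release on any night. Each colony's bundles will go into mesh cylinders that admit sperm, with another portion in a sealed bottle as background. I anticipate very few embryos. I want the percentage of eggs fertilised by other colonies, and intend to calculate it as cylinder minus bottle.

That subtraction could report sperm exchange between colonies that exchanged none. This species can self-fertilise in mesh while sealed controls show nothing, and at a percent or two fertilisation, selfing could account for every embryo. Build the plan around parentage.

1. Take tissue from all seven colonies and any gravid neighbours. Keep each mother's eggs apart.
2. Count cylinders and bottles three and six hours after spawning, since selfing can show up late.
3. Isolate embryos at about four cells, including the stragglers, and rear them for at least 36 hours.
4. Genotype larvae and adults at about 650 filtered SNPs.
5. Run CERVUS at 95% confidence and COLONY. Above all, allow selfing and list each mother among the candidate fathers.
6. Multiply total fertilisation by the outcrossed fraction of genotyped larvae. Give the numbers of larvae and mothers, because this estimate represents only sequenced survivors.

If sequencing falls through, present the cylinder percentage as a ceiling on outcrossing, and say that all of it may be self-fertilisation.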